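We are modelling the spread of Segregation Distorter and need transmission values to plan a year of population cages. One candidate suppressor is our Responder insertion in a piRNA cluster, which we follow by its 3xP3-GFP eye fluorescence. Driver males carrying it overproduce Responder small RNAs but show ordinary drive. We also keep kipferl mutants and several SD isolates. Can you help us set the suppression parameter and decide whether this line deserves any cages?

The natural first move is to fit your existing counts, get suppression near zero and drop the line. But those counts describe an insertion with a strong promoter beside it. Inside a cluster, such a marker can hide an effect even when the small RNAs are abundant, and every simulation would inherit the error. How often this happens is unknown, as the evidence involves just one construct and site. A few generations of crosses will tell you about yours.

First, and above all, make a GFP-free allele. Introduce Cre if loxP sites flank the marker, keep nonfluorescent chromosomes, and breed Cre away. Without those sites, edit or rebuild. Check marker loss and insert retention by PCR, which can also track the allele in cages.

Second, compare it with the fluorescent and parental chromosomes on a common background. Profile testis small RNAs in each tested genotype, including those of the host cluster. An unmarked empty insertion will control for disturbing the cluster.

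Third, estimate transmission from at least ten sires per genotype as k = D/(D + wN). D and N are each sire's driver and non-driver offspring, and w is the driver to non-driver ratio from heterozygous females, which have no sperm killing. Give the model the GFP-free k, and enter viability separately.

Fourth, corroborate by increasing output from the endogenous satellite. Your kipferl mutants might serve, but whether they gain satellite piRNAs in testes is unsettled. Require that gain in replicated testis libraries from the genotype you cross before treating weaker drive as support. The mutation affects other repeats, so it cannot make the case by itself.

Fifth, estimate k separately for each SD isolate, and check whether it depletes Responder RNAs against a non-driving control matched for repeat number. Isolates that deplete them are likelier to respond.

Suppression that emerges after excision, with endogenous support, was probably masked and justifies cages with the unmarked line. If that line overproduces the RNAs to no effect, set suppression to zero only for the dose and isolates tested.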